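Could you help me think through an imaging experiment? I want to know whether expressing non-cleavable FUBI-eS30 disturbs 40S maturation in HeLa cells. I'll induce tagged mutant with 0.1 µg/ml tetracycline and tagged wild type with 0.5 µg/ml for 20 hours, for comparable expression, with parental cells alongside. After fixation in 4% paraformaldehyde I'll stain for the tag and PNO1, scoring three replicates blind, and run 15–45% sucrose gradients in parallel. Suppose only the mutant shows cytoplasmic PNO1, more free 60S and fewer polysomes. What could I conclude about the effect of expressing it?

If this result led me to a wrong conclusion despite good controls, where would the mistake be? Neither staining nor absorbance profiles show that the mutant is physically inside precursors. A free pool might instead tie up a processing protease or assembly factor and stall maturation indirectly. To explain everything, that pool would have to sequester a limiting factor efficiently, which is possible, though incorporation seems simpler. Either way, expressing the mutant would be causing the defect. I would only go wrong by claiming the mechanism.

I also look at the unequal tetracycline doses, since matching protein levels doesn't match drug exposure. Tetracycline can affect mitochondrial translation, but these doses are low, and the unaffected wild-type line receives five times more. That runs the wrong way to explain a defect seen only in the mutant.

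The two readouts also support each other by independent methods. PNO1 normally leaves late pre-40S particles in the cytoplasm and returns to the nucleus, so cytoplasmic accumulation suggests delayed release. Excess free 60S with fewer polysomes is what a shortage of usable 40S produces. General translation inhibition would mainly raise 80S and wouldn't readily explain the PNO1 shift.

I would conclude that expressing non-cleavable FUBI-eS30 dominantly impairs 40S maturation, most likely at a late cytoplasmic step, with defective PNO1 recycling and fewer translating ribosomes. Comparable expression of the tagged wild type ties this to the cleavage-blocking mutation. Blotting gradient fractions for the tag and PNO1 would help establish whether the mutant acts from within the stalled particles.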